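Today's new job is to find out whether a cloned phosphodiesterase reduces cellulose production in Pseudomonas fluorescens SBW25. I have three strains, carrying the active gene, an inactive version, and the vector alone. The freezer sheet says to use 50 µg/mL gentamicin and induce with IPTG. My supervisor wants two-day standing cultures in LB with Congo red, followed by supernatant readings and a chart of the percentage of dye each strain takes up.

I am looking for a drop in binding, so I need to think about what else could pull dye into the pellet. Gentamicin could, because it can precipitate Congo red. Even a strain making little cellulose might then seem to bind plenty, and I could wrongly call the enzyme inactive.

Could the error be big enough to matter? I would have roughly 100 µM antibiotic against 60 µM dye, which is enough positive charge in principle to pair with all of it. Putting gentamicin in the reference tube would not settle things. There would still be less dissolved dye to work with, and precipitation might go differently among cells. I will keep it out of the whole assay.

1. I will grow the three overnights with gentamicin, spin them down, and resuspend them in LB alone.
2. I will set each to OD600 0.05 in LB containing only IPTG and 40 µg/mL Congo red.
3. I will add a no-dye culture for each strain and a no-cell tube of dye medium, again without antibiotic.
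4. After they have stood together for two days, I will break up the mats, spin for five minutes at 14,000 × g, and measure supernatant A490 against LB.
5. I will chart 100 × [1 − (S − B)/C], where S is the dyed culture, B the no-dye culture, and C the no-cell tube, adjusting for biomass if growth is uneven.

The precipitation evidence is only qualitative, so I will first incubate and spin dye medium alone, with IPTG, and with gentamicin. The recipe I use must leave no red pellet and lose no absorbance.

Two days without selection could cost me plasmids and weaken the effect. I will plate dispersed endpoint cultures and divide counts on gentamicin by counts on plain agar. If retention is poor or uneven, I will shorten the run or integrate the constructs.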